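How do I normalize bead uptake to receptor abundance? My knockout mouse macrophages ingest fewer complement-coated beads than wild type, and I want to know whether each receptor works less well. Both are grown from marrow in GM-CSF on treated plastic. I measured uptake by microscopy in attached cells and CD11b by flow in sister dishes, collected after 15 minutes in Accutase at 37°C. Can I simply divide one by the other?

Remeasure the denominator first. The cells that ate the beads had undigested surfaces, whereas your flow samples sat in warm Accutase, which can remove part of the CD11b signal. That would inflate uptake per unit of CD11b. If the genotypes lose different fractions, you could create or conceal a functional defect, and your existing files cannot tell you which.

Grow fresh dishes on the same plastic and rinse with calcium- and magnesium-free PBS. Use 4 mL of room-temperature Accutase per 10 cm dish for ten minutes on the bench. Resist giving stubborn cells heat or extra time. Collect what comes off into cold medium with 10% serum, recover the rest by gentle scraping in cold PBS, and stain the washed pool.

These conditions have only modest evidence behind them, so verify them for both genotypes against dishes scraped after 15 minutes on ice in EDTA. Live-cell CD11b intensity should agree within replicate variation. If Accutase gives less, shorten it or use EDTA. Inspect subset proportions too, because roughly a third of EDTA-harvested cells may die.

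Then divide beads per cell by background-subtracted CD11b intensity for each mouse, treating this as a relative index of uptake per receptor.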